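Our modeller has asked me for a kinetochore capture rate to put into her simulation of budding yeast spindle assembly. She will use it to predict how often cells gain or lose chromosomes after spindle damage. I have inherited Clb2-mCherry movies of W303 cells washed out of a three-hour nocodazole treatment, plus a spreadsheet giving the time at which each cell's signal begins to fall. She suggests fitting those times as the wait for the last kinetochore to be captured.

Clb2 starts falling when APC/C activates, and after a long nocodazole arrest that often happens before the last kinetochore attaches. Slippage could account for over half of my complete declines. Fitting the spreadsheet would credit those cells with captures they had not finished, making capture look too fast. Worse, her model would assume that every exiting cell was fully attached, hiding the errors she wants to predict.

I therefore need new movies with Mad2-GFP alongside Clb2, beginning in G1. I will deconvolve and maximum-project the Mad2 stacks, filter with a Laplacian of Gaussian, and track each cell's peak value. My cutoff will be 1.1 times the G1 maximum, varied a little to test stability. Cells still above it at degradation onset have slipped, so their capture time is only a lower bound. For cells below it, Mad2 disappearance gives a proxy for final capture. Arrested and partially degrading cells get their own columns.

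I will ask her to model capture and slippage as competing outcomes, and we can test her predictions with a marked chromosome.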